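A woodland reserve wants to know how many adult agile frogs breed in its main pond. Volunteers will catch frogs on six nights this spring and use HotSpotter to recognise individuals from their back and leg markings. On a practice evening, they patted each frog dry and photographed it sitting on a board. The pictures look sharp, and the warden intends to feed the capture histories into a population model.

**1. How could such pictures distort the estimate?**

Folded legs conceal markings. Even on a dried, shaded frog, skin bumps and muscles cast shadows that the software treats as pattern. Recaptures get logged as newcomers, which inflates the population estimate.

**2. What should the volunteers do instead?**

They should rinse each frog, then briefly submerge it, back upwards, in a plain tub of shallow, clean, amphibian-safe water. One person holds the ankles and eases the legs backwards, without twisting them, straightening them fully or covering markings. Another photographs the whole animal squarely through still water, shaded and without flash. Water suppresses shine and shadows, while the hold displays the same leg markings every time.

**3. How can they check the matching before modelling?**

They should query verified recaptures against a realistically large catalogue holding one true match each. Dividing the number ranked worse than k by the number queried, for k = 1, 10 and 20, shows how many candidates need inspecting. This matters because the method has little validation outdoors.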